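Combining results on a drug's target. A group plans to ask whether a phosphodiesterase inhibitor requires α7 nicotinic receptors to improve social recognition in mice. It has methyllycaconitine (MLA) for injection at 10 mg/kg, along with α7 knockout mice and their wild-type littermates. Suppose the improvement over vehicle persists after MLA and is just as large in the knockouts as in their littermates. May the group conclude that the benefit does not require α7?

It may. The conclusion would be unsafe if the injection were its only support. MLA at this dose appears to occupy only a sixth or thereabouts of mouse brain α7 receptors, so a drug might continue to act through the remainder. Because laboratories also obtain differing results with it, a group relying on MLA alone should confirm that its regimen blocks a known α7 agonist in the same task.

This group, however, would have the full benefit in animals that lack the receptor. That finding does not depend on MLA entering the brain or binding anything. The antagonist result agrees with it, but the knockout carries the argument, and neither an occupancy measurement nor a second blocker is needed.

Analyze the experiment in the ordinary way. Compare drug with vehicle within each genotype, and give both effects and their difference with confidence intervals. Present the knockout comparison first, describe the MLA result as consistent with it, and state that the memory benefit does not require α7.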